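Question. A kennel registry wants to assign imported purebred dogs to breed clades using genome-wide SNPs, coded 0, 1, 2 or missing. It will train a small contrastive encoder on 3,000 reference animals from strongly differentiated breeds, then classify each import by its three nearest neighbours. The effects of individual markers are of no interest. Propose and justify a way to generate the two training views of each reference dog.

Model answer. The encoder will be trained to match an individual with itself, but used to match it with others. Whenever training and use differ like this, the variation between views must discourage mere recognition of identity. Corruption that only hides values, leaving the others exact, probably fails to do so, whereas undisclosed changes make every single value unsafe to depend on.

For genotypes, masking is the first sort. It is attractive because it never falsifies ancestry information, but preserving information doesn't ensure that the network uses it. Although the fingerprint explanation remains a conjecture, the registry should expect about four times as many wrongly assigned imports from masking alone as from allele flipping, with no relief from masking more heavily.

The views should therefore be made chiefly by flipping. In each batch, draw a rate for each view uniformly from about zero to 0.99, since biological realism isn't required. With that probability, change each 0 or 2 to 1, and each 1 to 0 or 2 with equal chance. Then add masking at an independent rate from the same range, and one-hot encode all four states.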